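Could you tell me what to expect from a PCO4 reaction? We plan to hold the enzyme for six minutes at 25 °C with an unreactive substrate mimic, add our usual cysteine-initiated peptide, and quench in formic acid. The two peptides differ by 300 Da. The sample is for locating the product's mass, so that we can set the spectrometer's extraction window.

Your enzyme will spend time with an imitation of its substrate before the real one arrives. Binding without reaction can leave a catalyst working at a different speed afterwards. With PCO4, such a wait can raise the rate several-fold, probably through a lasting change of shape, and disguise an inhibitor as an activator. That is why inhibitor screens should add both peptides together and test preincubation separately.

To mislead you, though, the effect needs a conclusion that rests on how fast product forms. Yours rests on what the product weighs, and a taller or shorter peak sits at the same mass.

Go ahead as planned. Expect the N-terminal cysteine to gain two oxygen atoms, and centre your window 32 Da above the substrate, or 16 m/z units above it for the doubly charged ion.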